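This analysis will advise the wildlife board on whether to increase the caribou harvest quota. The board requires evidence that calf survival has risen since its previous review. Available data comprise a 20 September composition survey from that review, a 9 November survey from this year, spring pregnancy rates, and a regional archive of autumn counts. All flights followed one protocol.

The November ratio will not be treated as a minimum, because calves may become easier to find faster than they die. We will model archived ratios against survey day and year, with random herd intercepts and separate fits for increasing and decreasing periods. Fifty times the relevant daily slope will be subtracted from November's ratio, and each year's calves per cow divided by its pregnancy rate. We will repeat this at both slope confidence limits, regardless of significance, incorporating sampling error. The board's requirement will be met only if the improvement persists throughout.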